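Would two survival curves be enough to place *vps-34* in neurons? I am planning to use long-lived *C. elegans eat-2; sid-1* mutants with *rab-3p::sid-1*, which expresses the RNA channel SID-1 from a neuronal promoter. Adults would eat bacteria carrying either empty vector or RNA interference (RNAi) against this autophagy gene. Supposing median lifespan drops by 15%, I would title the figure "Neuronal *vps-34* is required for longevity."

The usual approach lets the promoter name the tissue, but in this strain the intestine responds to RNAi as well. Silencing autophagy genes in the gut alone cuts *eat-2* lifespan by about 10–20%, enough to cover your whole effect.

Raise your strain, its parent lacking the transgene, and an RNAi-competent control from hatching on empty vector or RNAi against the gut gene *elt-2*. Compare their growth. Repeat with better RNAi if the control is unaffected, and replace the background if the parent is affected. A response in your strain with none in the parent shows gut knockdown.

Normal growth can miss a late leak. In that case, try comparing fluorescent gut reporter silencing with the parent at your assay ages, subtracting age-matched autofluorescence. Greater silencing means leakage. Because the parent also silences gut green fluorescent protein, a tie counts only if the signal could still fall.

Your effect could still be entirely neuronal, but until you exclude the gut, title the figure "*vps-34* is required in neurons, intestine or both."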